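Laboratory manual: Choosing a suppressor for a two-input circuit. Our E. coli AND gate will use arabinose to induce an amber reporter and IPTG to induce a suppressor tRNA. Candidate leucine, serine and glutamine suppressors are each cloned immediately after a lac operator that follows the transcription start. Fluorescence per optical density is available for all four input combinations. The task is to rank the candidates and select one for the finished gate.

A ranking taken straight from these readings could discard a good suppressor. Each candidate is transcribed with operator RNA at its 5′ end, which can eliminate activity even though RNase P is present.

1. Rebuild each candidate with a hammerhead ribozyme between the unmoved operator and the mature tRNA. The transcript can then shed its own extension.
2. Match each ribozyme's 5′ arm to the complement of that tRNA's first several bases, and allow no linker. The cut must land just ahead of the first tRNA nucleotide.
3. Retain a processable trailer and terminator, because the other end must mature too.
4. Repeat all four conditions beside the original clones and cleavage-dead versions. Recovery confined to active ribozymes implicates the extension. Check every candidate, since this rescue is not known to generalize, and native leaders have yet to be tested as replacements.
5. Include a constitutive suppressor to rule out a faulty reporter.
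6. Rank the working cassettes by dividing the signal with both inputs by the highest of the other three signals, because the leakiest off state limits the gate.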